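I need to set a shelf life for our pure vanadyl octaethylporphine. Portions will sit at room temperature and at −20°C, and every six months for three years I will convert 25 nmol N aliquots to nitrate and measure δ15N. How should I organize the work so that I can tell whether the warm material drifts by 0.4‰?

Fix the digestion before the first time point, since changing conversion or blanks could masquerade as aging. Don't automatically build in the traditional UV step. Persulfate at 0.05 M in 0.5 M NaOH recovers almost all this compound's nitrogen as nitrate unaided, and irradiation solvent is another blank to control for three years.

Take replicate 25 nmol N aliquots now and expose half to UV for 6 h in dichloromethane. Blow all of them dry with high-purity N2 and digest them in one batch, each group with matching blanks. Use 1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL, with 55 min at 120°C as your opening choice. Adopt the lamp-free procedure if blank-corrected yields match and δ15N agrees well inside 0.4‰. Otherwise, adopt UV.

At each date, digest warm and frozen portions together and regress their δ15N difference on time. If yield falls or drift appears, repeat the split, since degraded material may oxidize differently. Set the shelf life at the last date when the difference and its confidence interval remain within ±0.4‰.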